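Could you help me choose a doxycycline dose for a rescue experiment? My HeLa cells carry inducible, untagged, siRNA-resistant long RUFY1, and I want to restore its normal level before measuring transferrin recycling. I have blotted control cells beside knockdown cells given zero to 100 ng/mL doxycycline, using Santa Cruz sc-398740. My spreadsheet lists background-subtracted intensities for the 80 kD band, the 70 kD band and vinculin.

Base the dose on your 80 kD column. Although 70 kD fits the short isoform, that band resists knockdown with this antibody in HeLa and is non-specific. Adding it would make both weak and excessive induction look closer to normal.

For each dose, calculate S₈₀ / S_vinculin and divide by the control mean from the same blot. Choose the dose nearest one, and describe it as restoring long-isoform RUFY1, with total RUFY1 unmeasured. This antibody behavior has not been widely checked, so confirm that only the upper band drops in your uninduced knockdown lane.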